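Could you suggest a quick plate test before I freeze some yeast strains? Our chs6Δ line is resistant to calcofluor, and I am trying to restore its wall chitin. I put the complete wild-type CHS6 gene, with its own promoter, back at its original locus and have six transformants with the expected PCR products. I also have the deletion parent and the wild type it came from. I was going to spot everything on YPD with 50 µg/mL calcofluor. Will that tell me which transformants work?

Yes, use those plates. I would advise differently if you were hunting for partial bypass of chs6Δ by other trafficking mutations. Weak suppressors can look resistant on YPD, and increasing the dye can inhibit such mutants for reasons unrelated to chitin gain. Neutral-buffered synthetic complete medium with about 50 µg/mL is the better choice for that job.

You have replaced the missing gene itself, at its own locus. A correct transformant should therefore behave like wild type, and you have introduced no second trafficking defect to confuse the reading.

Bring fresh cultures of the six transformants and both controls to the same density. Spot a tenfold series on your calcofluor plates and on plain YPD, then read them after two and three days at 30°C. The deletion parent should grow on both, while wild type should be strongly inhibited by the dye. Freeze two or three transformants that grow normally without dye and match wild type with it. Set aside any that remain resistant and check the sequence of their inserts.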